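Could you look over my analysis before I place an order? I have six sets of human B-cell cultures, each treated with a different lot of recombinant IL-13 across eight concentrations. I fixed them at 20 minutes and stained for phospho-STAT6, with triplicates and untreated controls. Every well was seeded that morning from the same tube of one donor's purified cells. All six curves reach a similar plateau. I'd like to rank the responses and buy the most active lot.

These curves arise as IL-13 engages its receptor and associated kinases phosphorylate STAT6. A truncated IL-13Rα1 also feeds that signal while inhibiting later responses, so comparisons between donors, who express different amounts, call for next-day CD23 induction. Your wells all share one cell suspension, so the isoform mixture is constant and cannot reorder the lots.

Go ahead with pSTAT6. Subtract the untreated median fluorescence, fit a four-parameter logistic curve for each lot, and compare EC50 values with their confidence intervals. Buy the lot with the lowest EC50, letting price settle any near ties.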